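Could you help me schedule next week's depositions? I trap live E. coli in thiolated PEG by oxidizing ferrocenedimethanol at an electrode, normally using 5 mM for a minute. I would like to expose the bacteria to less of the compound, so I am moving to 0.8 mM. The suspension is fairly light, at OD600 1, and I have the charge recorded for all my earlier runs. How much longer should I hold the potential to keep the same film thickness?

Settle the concentration before the schedule, because at 0.8 mM you could reach your old charge with hardly any film. The bacteria probably consume oxidant about as fast as it arrives, and OD600 1 offers no protection.

Keep 5 mM as your reference and step downward with cells present, running 10–120 s at each level. Compare rinsed thicknesses at equal charge. Expect marginal films around 2 mM and little below that. Pick a level comfortably above where growth stalls, then tune the duration. Much longer runs at low concentration remain untested, so do not count on them.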